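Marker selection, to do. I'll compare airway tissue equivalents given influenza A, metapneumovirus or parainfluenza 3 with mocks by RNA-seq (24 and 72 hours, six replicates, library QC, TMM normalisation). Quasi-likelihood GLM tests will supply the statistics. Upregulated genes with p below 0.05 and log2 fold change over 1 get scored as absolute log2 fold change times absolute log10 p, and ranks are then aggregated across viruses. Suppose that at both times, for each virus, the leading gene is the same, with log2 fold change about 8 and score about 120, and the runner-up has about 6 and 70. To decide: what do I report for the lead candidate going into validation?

Let's unpack the scores. Dividing 120 by 8 gives a p value of about 10⁻¹⁵ for the leader, at roughly 256-fold induction. The runner-up has about 64-fold induction and p near 2 × 10⁻¹². The leader wins on both components, so their weighting does not decide the order.

Could our arbitrary fold-change cutoff have picked the winner? It determines which genes enter the list, but does not change their scores. We would have to raise it from 1 to above 8 to remove the leader, losing the runner-up first. If we lowered it, a newly admitted gene would need p below 10⁻¹²⁰ to compete, which is implausible for so small a change with six replicates.

We might also wonder whether near-zero mock counts inflate the fold change. They could make its exact size uncertain, but such strong evidence across three viruses and both times is not plausibly counting noise.

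We report this gene as the top-ranked shared candidate, first for all three viruses at 24 and 72 hours, with log2 fold change about 8, unadjusted p about 10⁻¹⁵ and score about 120, against 70 for the runner-up. We take it into validation as planned.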